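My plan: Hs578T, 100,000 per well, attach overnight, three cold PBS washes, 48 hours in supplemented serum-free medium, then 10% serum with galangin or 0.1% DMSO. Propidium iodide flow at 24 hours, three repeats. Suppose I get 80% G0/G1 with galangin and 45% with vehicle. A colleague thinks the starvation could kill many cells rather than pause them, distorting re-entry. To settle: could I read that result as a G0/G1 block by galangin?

The final percentage describes only cells that survive, are collected and pass the gates. Some may be lost during the cold washes or starvation, but both steps precede treatment, so the two arms start from the same surviving population. Starvation would have to leave those survivors largely unable to cycle to spoil the comparison. With 55% of vehicle cells in S or G2/M, they evidently can, and 48 hours in supplemented medium is a routine synchronisation.

After serum returns, cells can stay in G0/G1, advance, divide or die. Division could return them to G1, but galangin would have to hurry them from quiescence through mitosis within 24 hours, which is implausible for this line.

At harvest, dead cells can leave with the medium or be gated out as debris. For selective death alone to turn 45% into 80%, galangin would have to remove about four-fifths of the S and G2/M cells, or roughly 44% of the culture. That should be conspicuous as floating cells, low yield or sub-G1 material, so pooling the floaters and noting yields covers it.

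The result can reasonably be read as galangin holding cells in G0/G1 and inhibiting serum-stimulated entry into S phase. Starvation losses do not undermine that reading, although this measurement does not distinguish G0 from G1 or establish that the block is permanent.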